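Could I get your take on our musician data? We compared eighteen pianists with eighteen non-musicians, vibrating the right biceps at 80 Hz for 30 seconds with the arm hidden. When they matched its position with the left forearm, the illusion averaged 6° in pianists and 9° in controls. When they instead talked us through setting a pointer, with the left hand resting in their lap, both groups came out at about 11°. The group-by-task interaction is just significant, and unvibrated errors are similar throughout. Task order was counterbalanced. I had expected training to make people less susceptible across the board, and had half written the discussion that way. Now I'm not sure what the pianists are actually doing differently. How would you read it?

My reading is that the pianists feel much the same illusion but differ in how they use the other arm to report it. Both groups give 11° on the pointer, so I'd drop the claim of general resistance. What needs explaining is why matching takes 5° off the pianists' estimate and only 2° off the controls'.

Matching adds a motor command, sensory feedback from the left arm and a comparison between the arms. Pianists may weight those signals differently, or moving the left arm may update their estimate of the right more strongly. Either would fit extensive bimanual training, but your data don't separate them or show that training is the cause. Similar unvibrated errors argue against their simply being better matchers.

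The main alternative is timing. The illusion develops during vibration, and talking someone through a pointer setting is usually slower than moving an arm. If pianists match sooner, they could be sampling a smaller illusion. Check response times if you have them. They might also tense the right arm when moving the left, which can weaken the illusion and would show on biceps and triceps EMG.

I'd hold all this lightly, because a just-significant interaction with eighteen per group is fragile. Report the 3° interaction with its confidence interval, plot individuals, and check that one or two people aren't carrying it. Give the interval for the pointer difference too, since similar means don't establish equivalence.

Next, I'd compare pointer reports, active matching and passive matching, where you move the left arm until they say stop, all at the same time after vibration onset. A group difference confined to active matching would implicate motor commands, while one in both matching tasks would favour the comparison between arms. If it vanishes in a well-powered sample, suspect timing or chance.

Your tasks also differ in posture, and left-arm signals can influence even pointer reports when the forearms are parallel. Whether that matters for your group difference is uncertain, so add pointer trials with the forearms parallel and left biceps vibration on or off. If pianists weight the left arm more, vibrating it should reduce their right-arm illusion more than the controls'.

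For the discussion, you could write: "Pianists showed a smaller illusion during contralateral matching but not pointer reports, suggesting a task-dependent difference in how proprioceptive information is used."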